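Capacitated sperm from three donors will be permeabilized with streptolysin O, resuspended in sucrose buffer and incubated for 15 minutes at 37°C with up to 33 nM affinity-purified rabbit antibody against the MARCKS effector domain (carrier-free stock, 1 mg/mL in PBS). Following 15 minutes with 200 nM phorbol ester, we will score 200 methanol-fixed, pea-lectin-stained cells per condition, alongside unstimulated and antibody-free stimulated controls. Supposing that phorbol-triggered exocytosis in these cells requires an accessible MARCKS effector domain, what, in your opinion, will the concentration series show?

I'll start with whether enough antibody arrives in time. At 33 nM, IgG is about 5 micrograms per mL, or 2 × 10^13 molecules per mL. Assuming roughly ten million sperm per mL, that gives two million antibodies per cell. Even a generous guess of 100,000 MARCKS molecules per cell leaves a twentyfold excess, although depletion could matter near 1 nM. Streptolysin O pores are roughly 30 nm across, against 10 to 15 nm for IgG, so entry should take seconds to minutes. With a typical association constant of roughly 10^5 per molar per second, binding at the top dose has a half-time of three to four minutes. Fifteen minutes should therefore cover most sites before phorbol ester activates protein kinase C, provided affinity is in the usual low nanomolar range. The 200 nM phorbol ester does not compete for those sites, since it binds the kinase.

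Could the preparation alter exocytosis nonspecifically? The stock is about 6.7 micromolar, so the top dose is a 200-fold dilution, adding under 1 mM salt and roughly 50 micromolar phosphate, with no carrier protein. Even if it contained a customary trace of azide, that would be diluted to little consequence in permeabilized cells. Five micrograms per mL of affinity-purified IgG is also very little protein with which to disrupt fusion indiscriminately. Matched nonimmune IgG or peptide-blocked antibody would document specificity, but I would expect neither to inhibit appreciably.

I therefore expect a concentration-dependent fall in acrosome-reacted cells, with more cells retaining pea lectin staining over the acrosome. The lowest doses should resemble the antibody-free stimulated control, and inhibition should develop over roughly the nanomolar to tens of nanomolar range, approaching the unstimulated baseline near 33 nM. The exact midpoint depends on affinity, and spontaneous reactions will keep the floor above zero.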